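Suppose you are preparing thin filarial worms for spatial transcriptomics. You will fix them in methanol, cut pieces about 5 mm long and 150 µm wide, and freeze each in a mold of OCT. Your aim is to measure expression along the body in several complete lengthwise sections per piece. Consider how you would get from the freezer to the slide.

Question 1. Why is aligning the block face with the blade not the best preparation?

Answer. It takes for granted that the worm is parallel to the face. The data can be usable, but whole sections can be difficult to obtain. Tilt is the probable cause, since a long, narrow object soon leaves a plane that it meets at an angle.

Question 2. What works better, and what does it cost in RNA quality?

Answer. Re-embedding the frozen piece onto flattened OCT makes intact longitudinal sections easier to get, going by experience at the cryostat rather than section counts. Although thawing can damage RNA, the integrity number of these methanol-fixed worms remains about the same.

Question 3. What will you do with each piece?

Answer. Re-embed it on the chuck before cutting. One reasonable, untried way is to plane an OCT bed with the blade, keep the head angle and chuck rotation fixed, remove old OCT from the piece, then lay it down, cover it and freeze it. Cut at 8 µm and collect the sections, fewer than 20, with no overlap between their OCT borders.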